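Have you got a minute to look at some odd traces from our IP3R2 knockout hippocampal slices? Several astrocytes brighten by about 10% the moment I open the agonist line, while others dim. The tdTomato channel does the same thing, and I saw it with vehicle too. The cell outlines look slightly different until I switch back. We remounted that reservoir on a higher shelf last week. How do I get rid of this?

Your slice is almost certainly moving because the raised reservoir delivers faster flow. Cells shift into or out of focus, which explains the mixed directions, the changed outlines and the same effect with tdTomato and vehicle.

1. Put the reservoir back at its old height, with its fluid level matching the control ACSF. If it must stay, add a flow regulator. Collect from each line for a minute and match them within about 5%, typically at 2 mL/min.
2. If a jolt remains, prime both lines to clear bubbles and adjust the suction so the bath level holds steady.
3. If the slice still shifts, reseat the harp or use a heavier one.

Test by switching between two reservoirs of plain ACSF while watching tdTomato. You're done when the outlines stay put and the trace stays within baseline noise. Failing that, feed both solutions through one pump downstream of the valve. Mark the working fluid levels with tape, since gravity flow slows as reservoirs empty.

For existing recordings, registration fixes sideways movement but cannot restore focus. Dividing green by tdTomato helps if both are in the same cells, but exclude periods where the outlines change. Recheck everything since the remount, including wild types, because a 10% artifact could pass for a residual knockout response.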